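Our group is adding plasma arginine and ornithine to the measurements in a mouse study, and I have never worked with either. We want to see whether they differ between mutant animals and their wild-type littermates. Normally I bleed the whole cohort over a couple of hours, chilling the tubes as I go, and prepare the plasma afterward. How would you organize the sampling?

A plasma result reflects what circulated in the mouse plus whatever happened in the tube. There, arginase can continue making ornithine from arginine. That probably explains why cleanly drawn blood, iced for two hours, can give less than 20 µM arginine and more than 150 µM ornithine, although arginine is normally the higher.

So work mouse by mouse: draw into EDTA, centrifuge immediately, quick-freeze the plasma and keep it at −80°C. Evidence on how commonly samples deteriorate is thin. You can check your routine by dividing draws between immediate and delayed spins.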